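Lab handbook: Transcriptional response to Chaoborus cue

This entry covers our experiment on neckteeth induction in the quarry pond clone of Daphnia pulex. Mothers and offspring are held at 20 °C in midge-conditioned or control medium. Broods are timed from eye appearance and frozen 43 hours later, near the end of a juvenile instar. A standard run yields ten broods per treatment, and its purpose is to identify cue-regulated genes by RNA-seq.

1. Sequence all good broods separately, using similar numbers of siblings. Synchronized broods can still differ in molt phase, sometimes enough to swamp the cue response.
2. Mark kkv and nvd1 levels on a PCA of roughly 500 highly variable genes. Both go from low after molting to high beforehand, so they identify sub-stages.
3. Count treated and control broods per sub-stage, and compare only where each is replicated. This step matters most, because a lagging treatment creates false hits that extra replication cannot cure. Report the table and all exclusions.
4. Score phase as the first principal component of variance-stabilized kkv and nvd1 counts. Test `~ phase + treatment` against `~ phase` with a likelihood-ratio test, because matched broods still vary slightly.
5. Confirm that scores overlap between treatments, since the effects are otherwise inseparable. Review adjusted and unadjusted fold changes, retaining cuticle genes, which can also respond to cue.
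6. Analyze phase as an outcome if timing matters, because adjustment removes effects acting through delay.

Evidence for sub-stages is limited, and a cue-induced delay is unproven. Let each run's markers decide whether exclusions are needed.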